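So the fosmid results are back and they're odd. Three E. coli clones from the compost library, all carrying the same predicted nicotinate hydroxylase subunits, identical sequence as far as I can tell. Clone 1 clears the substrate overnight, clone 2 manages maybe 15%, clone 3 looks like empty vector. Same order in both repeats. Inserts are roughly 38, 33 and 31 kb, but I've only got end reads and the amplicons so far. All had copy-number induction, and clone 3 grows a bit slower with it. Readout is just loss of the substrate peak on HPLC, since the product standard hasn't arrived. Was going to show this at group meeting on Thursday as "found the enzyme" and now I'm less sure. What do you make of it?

You probably have the right locus, and my best bet is that the three inserts carry different supporting genes. Identical amplicons say nothing about the rest of each fosmid. I'd consider these explanations, in order.

1. The shorter inserts may lack maturation or uptake genes. Nicotinate hydroxylases are molybdenum enzymes and often need a dedicated chaperone and cofactor-modifying enzyme, which E. coli may replace poorly. Look for xdhC-like, mocA-like and transporter genes unique to clone 1, then supply them to the other two. Similar activity in lysates with an artificial electron acceptor would point to uptake.

2. Expression may differ. An insert boundary could remove a promoter or regulator, or orientation could allow readthrough from the vector. RT-qPCR would show this, and subcloning behind a common promoter should even it out.

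3. Clone 3 may be burdened or rearranging on induction, given its slower growth. Retransform all three into fresh host, compare activity with and without induction at matched cell density, and check digests of the recovered fosmids.

4. Something else on clone 1 could be consuming nicotinate. Disrupting the predicted catalytic subunit in that fosmid is the decisive test.

Send all three for long-read sequencing today, since aligning the inserts is the quickest way to narrow this down. Meanwhile, run a time course with empty-vector and cell-free controls, and check your existing traces for a new peak. The expected product, 6-hydroxynicotinate, absorbs near 295 nm, where nicotinate barely does. LC-MS should show a shift from m/z 124 to 140 in positive mode, supporting hydroxylation before the standard arrives. Sample early, because clone 1 may also degrade the product.

For Thursday, I'd call it "a fosmid that confers nicotinate consumption, with a candidate hydroxylase" and show all three clones. That is a good, reproducible result, and you can upgrade it to "found the enzyme" once you have the product and the knockout.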